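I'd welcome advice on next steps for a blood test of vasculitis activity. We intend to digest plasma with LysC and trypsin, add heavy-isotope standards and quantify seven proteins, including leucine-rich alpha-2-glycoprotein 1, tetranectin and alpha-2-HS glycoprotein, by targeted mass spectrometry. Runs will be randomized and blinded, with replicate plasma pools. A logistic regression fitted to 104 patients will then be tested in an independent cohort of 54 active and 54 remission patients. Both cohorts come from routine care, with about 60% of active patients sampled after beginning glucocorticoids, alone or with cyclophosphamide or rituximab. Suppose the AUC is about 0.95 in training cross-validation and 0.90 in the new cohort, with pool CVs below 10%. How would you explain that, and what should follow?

Targeted quantification with heavy standards is best established for reasonably abundant, soluble proteins that digest reproducibly. The named proteins fit that description. Peptide standards do not correct incomplete digestion, but tight CVs in independently digested pools and randomized runs make an analytical explanation for such strong separation unlikely.

The diagnostic comparison also assumes that the groups differ mainly in disease, whereas routine-care plasma carries drug effects. Glucocorticoids alter hepatic protein synthesis, and a treatment signature could replicate in both cohorts. However, if the panel recognized the treated 60% perfectly and performed at chance in the rest, the AUC would be only about 0.80. Reaching 0.90 would require roughly 0.75 in untreated patients even in that extreme case. Treatment also suppresses inflammation, which should tend to narrow the separation, so it is unlikely to be the main explanation.

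Specificity is a separate limit. Leucine-rich alpha-2-glycoprotein 1 rises with inflammation, while alpha-2-HS glycoprotein and tetranectin tend to fall. Infection could produce a similar pattern. That would restrict clinical use without undermining the distinction between active disease and remission.

The likeliest explanation is that the panel measures a real, reproducible signature of active vasculitis, much of it systemic inflammation. The decline from 0.95 to 0.90 is compatible with ordinary training optimism and sampling error, since the validation interval would be roughly 0.84–0.96. The next step is to lock the assay, coefficients and threshold, report performance separately in treated and untreated patients, and test whether the panel adds to CRP, urinalysis and ANCA where relevant. A prospective, longitudinal study should then sample suspected flares before treatment escalation, including patients who prove to have infections, to establish calibration and usefulness for actual treatment decisions.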